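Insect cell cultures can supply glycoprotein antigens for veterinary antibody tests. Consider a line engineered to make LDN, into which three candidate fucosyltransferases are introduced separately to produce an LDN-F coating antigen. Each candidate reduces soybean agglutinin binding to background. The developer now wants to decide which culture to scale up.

These readings cannot rank the cultures, because binding disappears both when fucose masks GalNAc and when GalNAc is absent. In plants, schistosome FucTD and FucTE give mainly LDN-F, whereas hybrid FucT9a gives limited LDN-F and considerable fucosylated terminal GlcNAc. All three suppress binding. This knowledge is semiquantitative and confined to one carrier and host, so insect cells require their own measurement.

Begin with an anti-LDN-F blot that includes a control lacking the added enzyme. Faint staining suggests side products, although strong staining does not establish abundance.

Next, release the glycans with PNGase A and acquire mass spectra before and after joint treatment with β-N-acetylglucosaminidase and β-N-acetylhexosaminidase. Allow for core fucose when assigning peaks. Both fucosylated antennae persist, but the one missing GalNAc weighs 203 Da less. Divide each product's intensity by the summed glycan intensity after digestion, checking for complete digestion of the control and agreement with the blot ranking.

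Scale up the culture richest in LDN-F. Declare any fucosylated GlcNAc separately, since fucose-recognizing proteins could bind it too.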